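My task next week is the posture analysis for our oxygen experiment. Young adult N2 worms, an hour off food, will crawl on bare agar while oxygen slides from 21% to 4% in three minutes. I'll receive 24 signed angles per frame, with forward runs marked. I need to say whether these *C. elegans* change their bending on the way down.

Under these conditions undulation falls and turning rises, while total bending hardly shifts. Simply adding absolute angles would undersell the response.

I need eigenworms, the principal components of pooled wild-type postures. After removing each angle's time mean and projecting, I'll reconstruct from the top two for undulation and from the leftover components for turning, then reinstate the means. Each amplitude is that posture's sum of absolute angles in a frame. I'm going to average both over the decline, using forward runs only, and plot them next to the total.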